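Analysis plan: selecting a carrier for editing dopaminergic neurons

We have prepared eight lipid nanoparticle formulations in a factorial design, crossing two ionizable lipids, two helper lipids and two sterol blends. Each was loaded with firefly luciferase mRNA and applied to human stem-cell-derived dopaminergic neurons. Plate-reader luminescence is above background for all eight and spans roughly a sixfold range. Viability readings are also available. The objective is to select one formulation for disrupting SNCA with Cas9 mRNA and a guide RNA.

Selection will rest on editing measured with the intended cargo. Luminescence reflects delivery of a single transcript, whereas editing needs a much longer transcript and a small guide to act together. A formulation can lead severalfold with a reporter and still be the poorer editor. A saturation correction preserves rank order, so it cannot repair that error.

1. We will use luminescence only to confirm delivery. Weak signal will not exclude a formulation or a lipid component. Toxicity will be flagged, and purchases will stay small.

2. All eight formulations will be remade with Cas9 mRNA and the same chemically modified SNCA guide at a 1:1 mass ratio.

3. Wells of 20,000 neurons will receive 125 ng total RNA in 100 µL. A second set will receive a quarter of that dose to reveal differences concealed by a plateau. Each condition will have at least three wells, with untreated wells as controls.

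4. We will measure viability and sequence the target on day 14. Indels can accumulate in neurons for about two weeks, so an early harvest could understate editing.

5. For each pair of formulations, we will report R = mean indel fraction of A / mean indel fraction of B, at the same dose and time, beside viability. Effects of lipid components will also be estimated from indels.

6. The leading candidates will be compared again using new particle preparations and an independent differentiation before any bulk order. If their difference falls within batch variation, toxicity and cost will decide.

7. Any later change of cargo will trigger a new comparison.

Evidence on how often reporter rankings fail is thin, and the mechanism is unsettled. We will plot editing against luminescence to check their agreement in our cells, without presuming that either bright or dim formulations will edit better.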